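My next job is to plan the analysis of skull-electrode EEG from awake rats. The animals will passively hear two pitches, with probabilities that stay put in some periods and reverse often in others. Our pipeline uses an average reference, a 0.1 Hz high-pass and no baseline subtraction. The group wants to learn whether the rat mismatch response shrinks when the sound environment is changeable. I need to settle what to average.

My instinct is to accept only changes after five or more identical tones and compare them with sixth tones. But in human recordings processed like ours, that can deliver a convincing overall mismatch while missing that it is bigger under stable probabilities. Lowering the minimum to two and matching the standards reveals the difference. That knowledge comes from one paradigm in healthy young men, and I cannot assume it transfers to rats.

So I will try it alongside the strict rule. I will tag each tone with the length of the identical run before it and drop anything below two. Pitch changes become deviants. Repeats get thinned until, at every run length, I have as many standards as deviants.

With filtering, reference and baseline handling untouched, I will calculate the stable-minus-volatile difference in mismatch and its confidence interval under each rule. That tells me how sensitive our conclusion is to the labels, which a big overall response cannot do. Both versions go into the plan today.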